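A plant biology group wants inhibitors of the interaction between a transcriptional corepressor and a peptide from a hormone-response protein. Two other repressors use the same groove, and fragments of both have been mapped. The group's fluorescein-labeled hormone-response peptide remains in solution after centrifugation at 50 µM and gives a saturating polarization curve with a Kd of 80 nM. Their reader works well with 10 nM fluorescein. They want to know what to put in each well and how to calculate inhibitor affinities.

Polarization data arise because a free peptide tumbles quickly between absorbing and emitting light, whereas a protein-bound peptide tumbles slowly. Expressed as anisotropy r, the reading is a weighted average of the two states. If binding leaves brightness unchanged, the bound fraction is f = (r − r_free)/(r_bound − r_free).

Mass action gives f = p/(Kd + p), where p is free protein. Rearranging gives p = Kd × f/(1 − f). The tracer holds a further f × L of protein, where L is total tracer, so total protein must be

P = Kd × f/(1 − f) + f × L.

This shows when labeling the peptide of interest goes wrong. A large Kd demands a large P, which consumes material and makes inhibitors look weaker. A peptide that precipitates once labeled does not follow the equation at all. In those cases, one labels a tighter, soluble partner of the same site.

Here the labeled peptide is soluble at thousands of times its working concentration and binds at 80 nM. Neither difficulty is present, so the group should use it directly.

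1. Choose f = 0.5, which gives substantial signal while leaving the tracer easy to displace. Then P = 80 + 5 = 85 nM with 10 nM tracer.
2. Repeat the protein titration in screening plates with the intended DMSO concentration, and adjust P if Kd shifts.
3. Titrate the unlabeled hormone-response peptide to about twenty times its expected inhibition constant, or 1.6 µM. Look for a sigmoidal fall toward the free-tracer reading, and use this peptide as the positive control.
4. Titrate each compound. At total inhibitor concentration I, the inhibitor holds I × p/(Ki + p) of the protein, so P = p + L × p/(Kd + p) + I × p/(Ki + p). Solve for p and fit the predicted f to the curve to obtain Ki, which the IC50 would overstate.
5. Confirm hits by pull-down with the hormone-response protein.

The other two repressors need not be synthesized for this assay.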